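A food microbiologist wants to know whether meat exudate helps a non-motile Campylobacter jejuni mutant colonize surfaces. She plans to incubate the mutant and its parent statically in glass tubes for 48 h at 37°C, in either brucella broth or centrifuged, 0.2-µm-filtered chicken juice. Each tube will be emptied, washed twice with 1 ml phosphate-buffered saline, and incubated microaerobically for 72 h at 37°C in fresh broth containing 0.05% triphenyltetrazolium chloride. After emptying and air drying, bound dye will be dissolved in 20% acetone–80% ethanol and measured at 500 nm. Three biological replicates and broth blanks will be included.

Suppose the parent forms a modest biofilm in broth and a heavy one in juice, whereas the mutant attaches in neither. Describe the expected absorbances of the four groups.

Let's follow the colour from its source. TTC is soluble and colourless until respiring cells reduce it to insoluble red formazan. To reach our cuvette, that formazan must stay on the glass when the tube is emptied and then dissolve in acetone–ethanol. We are therefore measuring the activity of cells that survived the washes on the wall, together with their attached descendants.

Could juice residue give us colour on its own? It can certainly leave a protein film, which would take up a general stain such as crystal violet. But holding unreduced TTC gives no colour, so the film would need a substantial supply of reducing power. Filtration has removed the meat's microbes and cells, 48 hours of incubation will have run down its endogenous metabolism, and two washes remove most soluble reductants. We would expect only a trace, far short of a biofilm signal. An uninoculated juice tube would confirm this more directly than the broth blanks.

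Then we have 72 hours in fresh broth, during which leftover cells could multiply and reduce dye. To erase the pattern, they would have to deposit nearly as much formazan on the glass as an established biofilm does. Formazan in suspended cells mostly leaves when we empty the tube, and a mutant that cannot attach should leave little behind. Regrowth may raise the background slightly or compress the gap between the parent groups, so we should not read the ratio as an exact biomass ratio.

We expect the parent in juice to give the highest absorbance at 500 nm, and the parent in broth to give a lower reading that is still clearly above the blank. The mutant should read at or near the blank in both media, with no meaningful increase in juice. That would mean juice enhances colonization by the parent but does not rescue this mutant.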